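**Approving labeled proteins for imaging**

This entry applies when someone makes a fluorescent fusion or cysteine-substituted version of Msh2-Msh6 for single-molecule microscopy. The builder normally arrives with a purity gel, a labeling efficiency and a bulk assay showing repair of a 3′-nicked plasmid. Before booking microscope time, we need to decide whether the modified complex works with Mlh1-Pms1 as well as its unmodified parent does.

Equal repair at one salt concentration does not establish equal endonuclease activation. An altered protein can look flawless at 100 mM KCl and fail at 140 mM, even though its repair depends on active Mlh1-Pms1. Steps 4 and 5 therefore matter most.

1. Tally salt at every stage as Σ(stock salt × added volume)/reaction volume, and make the tubes equal. Labeled stocks are often dilute, and their buffer can add tens of millimolar.

2. Begin with 0.2 nM Exo1 and 5 nM DNA, and adjust until repair is minimal without Mlh1-Pms1. Surplus Exo1 bypasses incision by digesting around the circle.

3. Warm DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC at 30 °C for ten minutes in ATP, 4–5 mM magnesium and 0.5 mM manganese, then complete the mixture. Metal-free preincubation fails, though not every preparation may benefit from manganese.

4. Test construct and parent at both 100 and 140 mM total KCl, because the lower condition alone can approve a damaged construct. If the parent declines, choose the highest intermediate level at which it retains activity.

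5. Assay nicking at exactly those totals, so that salt effects cannot be mistaken for differences between assays. Exclude Exo1, RPA and polymerase, separate the DNA under denaturing conditions, and probe the nicked strand. Use thirty minutes, since a two-hour repair endpoint can minimize partial losses.

6. Record (construct − background)/(parent − background) and the KCl concentration for at least three experiments. A downward trend with salt identifies a salt-sensitive impairment.

7. Resolve conflicting assays by comparing their salt before relabeling the protein. Increase it where the construct succeeds and decrease it where it fails. Reversal of both outcomes points to salt.

8. Check that the construct's gene complements in yeast, because nicking can persist without functions such as sliding-clamp formation. Little evidence fixes the best upper salt concentration, so treat 140 mM as an initial choice and verify it with the parent.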